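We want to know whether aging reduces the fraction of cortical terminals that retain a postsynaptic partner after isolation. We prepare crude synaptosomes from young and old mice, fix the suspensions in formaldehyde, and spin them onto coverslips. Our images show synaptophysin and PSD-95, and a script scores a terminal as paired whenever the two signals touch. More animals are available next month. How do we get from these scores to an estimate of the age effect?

Start with how two signals come to touch. If a fraction t of terminals has a true partner, and the rest acquire a false one with probability f, then

observed pairing = t + (1 − t)f.

Because f can differ between preparations, your scores cannot isolate an age effect. False partners have three sources.

The first is formaldehyde, which clumps suspended synaptosomes even when fixation is brief, cold and quenched with glycine. Its reversible reactions probably let crosslinking continue. Discarding large clumps leaves false pairs behind, so you need a fixative that can be permanently inactivated, such as ethylene glycol bis(succinimidyl succinate), or EGS.

The second is spontaneous aggregation, which grows with pelleting and delays. Minimize both. Since synaptosomes are negatively charged, positive glass captures them without spinning or surface crosslinking.

The third is chance proximity, which calls for sparse plating.

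These requirements give the procedure for your next animals:

1. Treat ethanol-rinsed coverslips with 1% 3-aminopropyltriethoxysilane (APTES) for 20 minutes at 60°C. Rinse three times in water and dry.
2. Resuspend synaptosomes in ice-cold PBS and pass them once through a 27-gauge needle. Exclude Tris and other amines, which consume EGS.
3. Add fresh 100 mM EGS in dry DMSO to 2–2.5 mM for 10 minutes.
4. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
5. Allow one hour for attachment, then rinse twice with PBS.
6. Permeabilize with 0.05% Triton X-100 for 10 minutes, block and stain.

The evidence for improved dispersion is qualitative, so test each source. Brightfield sizes should match an equally dense unfixed aliquot. Separately dyed aliquots, mixed before processing, should rarely yield two-color particles, although this misses same-color aggregates. Pairing should stay flat across a dilution series. Compare ages, with animals as replicates, only after both groups pass.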